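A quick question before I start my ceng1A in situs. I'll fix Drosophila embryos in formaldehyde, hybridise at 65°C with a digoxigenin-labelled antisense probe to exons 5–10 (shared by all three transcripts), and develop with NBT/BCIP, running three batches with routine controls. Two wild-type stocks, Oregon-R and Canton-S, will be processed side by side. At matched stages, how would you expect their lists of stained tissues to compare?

I start by asking what could differ between these stocks as far as the probe is concerned. Both are wild-type Drosophila melanogaster, and the tissues in which a gene is expressed during embryogenesis are usually well conserved between such strains. They will carry some sequence polymorphisms, but a long probe tolerates scattered mismatches, even at 65°C. It would take extensive divergence or a deletion to lose the signal, and I have no reason to expect either. Because exons 5–10 are shared by all three transcripts, a difference in isoform preference should not change the list either.

I also wonder whether the probe could stain something other than ceng1A. It covers conserved protein domains, but related domains generally share too little continuous nucleotide identity to hybridise well under stringent conditions. Nonspecific colour can appear in places such as salivary gland lumens, tracheae and late cuticle. That would probably affect both stocks alike, so agreement alone would not prove specificity, but the routine sense-probe and no-probe controls should expose most of it. I see little chance of it creating a consistent difference between them.

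Finally, NBT/BCIP colour depends on development time and permeability, so a very faint domain might be scored in one batch and missed in another. With matched stages and side-by-side processing, I would expect that to affect only borderline calls.

I would therefore expect Oregon-R and Canton-S to give essentially the same list of stained tissues at each stage, with at most modest differences in intensity. That shared list would represent the combined expression of the three ceng1A transcripts.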